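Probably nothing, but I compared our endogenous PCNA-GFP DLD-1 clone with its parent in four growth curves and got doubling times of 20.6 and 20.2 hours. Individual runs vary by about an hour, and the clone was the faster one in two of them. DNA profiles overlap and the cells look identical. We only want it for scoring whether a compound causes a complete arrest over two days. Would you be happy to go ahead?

Yes, I'd go ahead. A 0.4 hour difference is about 2%, well within your run-to-run variation, and the faster line switches between experiments. With matching DNA profiles and morphology, there's nothing to chase. Both lines should grow about fivefold in 48 hours, so a complete arrest will be obvious.

For the assay itself:

- Seed so the vehicle wells stay subconfluent. Around 2,000 to 3,000 cells per well in a 96-well plate, dosed the next day, is a reasonable start.
- Count nuclei at dosing, 24 and 48 hours. Cells may finish one division before stopping, so a plateau over the second day is your best evidence of arrest.
- Run triplicates with matched vehicle and a positive control, such as aphidicolin at about 3 µM.
- Add a dead-cell dye at the end, since a flat count can also mean that death is balancing division.

Save the GFP images too, as the PCNA pattern gives you a free hint about where cells stop: replication foci indicate S phase, while smooth nuclei suggest G1 or G2.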